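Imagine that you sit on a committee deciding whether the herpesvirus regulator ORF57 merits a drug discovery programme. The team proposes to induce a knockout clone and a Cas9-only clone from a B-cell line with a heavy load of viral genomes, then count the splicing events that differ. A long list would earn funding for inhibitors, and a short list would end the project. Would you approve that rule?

Ask first how much ORF57 the experiment takes away. In BCBL-1, Cas9-only clones support lytic replication with much less of it than parental cells have. Real changes of roughly twofold still show up, but less sensitive targets might stay hidden. And one known target, K8, probably keeps splicing in the knockout through compensation by other factors.

So have the team induce the parental line together with both clones. They should blot ORF57 against a ladder of parental dilutions, include an induction marker, and measure several established targets and the decisive negatives by RT-PCR in all three. The number you want is 100 × inclusion/(inclusion + exclusion).

Is the control low, with only the parent splicing differently from the knockout? Try stepwise restoration up to parental levels, and replace the control if splicing follows. Is the control normal, or do all three agree? Try acute depletion in the parent, because compensation is invisible on that blot.

Send the rule back. A short list should count against the programme only with a fully expressing control, responsive known targets and agreement from depletion.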